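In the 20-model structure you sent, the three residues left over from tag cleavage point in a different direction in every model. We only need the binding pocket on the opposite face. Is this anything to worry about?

No, that is normal, and you can go ahead with the pocket. Residues left after tag cleavage usually have few or no restraints, so the calculation puts them somewhere different in each model. They are probably mobile in solution too, and three residues are too short to reach the opposite face.

A few things will make the structure easier to use:

- Superimpose the models on the ordered core, leaving out the tag remnant, so that it doesn't inflate the RMSD or skew the fit.
- Judge the pocket by how well its own residues agree across the models, including the side chains.
- If you need one structure, use the designated representative, usually model 1. For docking, try several models if the pocket side chains differ.
- Check whether the numbering counts those three residues before selecting pocket positions from a paper or UniProt.

You can hide or delete the three residues in your working copy for figures and docking.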